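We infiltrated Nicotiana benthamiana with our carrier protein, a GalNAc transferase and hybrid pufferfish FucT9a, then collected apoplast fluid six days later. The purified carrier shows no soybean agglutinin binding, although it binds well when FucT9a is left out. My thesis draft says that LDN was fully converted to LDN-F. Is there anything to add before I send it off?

A blank agglutinin signal can mean either masked GalNAc or missing GalNAc. Your enzyme can leave substantial fucosylated terminal GlcNAc with limited LDN-F, whereas schistosome FucTD and FucTE give mostly LDN-F. The evidence is narrow, so measure your own carrier before claiming conversion.

Release glycans with PNGase A and collect mass spectra before and after digestion with both β-N-acetylglucosaminidase and β-N-acetylhexosaminidase. Both products survive, but fucosylated GlcNAc is 203 Da lighter. Report each peak's fraction of total glycan intensity after digestion. Until then, write only that lectin binding was lost.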